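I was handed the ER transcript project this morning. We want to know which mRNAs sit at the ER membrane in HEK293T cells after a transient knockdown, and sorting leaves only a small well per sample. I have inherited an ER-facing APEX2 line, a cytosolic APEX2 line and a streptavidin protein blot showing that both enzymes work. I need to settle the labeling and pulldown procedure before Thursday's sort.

Ordinarily I would reach for 0.5 mM biotin-phenol, but that recipe was developed for proteins and leaves RNA yield low, which my wells cannot afford. Ten times more biotin-phenol would give a handsome blot while dragging in RNA from elsewhere. The change that matters is 5 mM biotin-aniline, which should recover more and stay local. The probe itself scarcely troubles cells, although the reaction with peroxide does.

If I reclone, L242F could add roughly 50 to 100 percent, but I would have to check for its slight cytoplasmic bias. For now I will keep our lines.

I will load both with 5 mM biotin-aniline in medium for 30 minutes at 37°C, then pulse with 1 mM hydrogen peroxide for 10 seconds. Three quenches follow, each containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Then I will extract straight away, treat with DNase, save some input and bind the rest to streptavidin.

The direct evidence on dose rests on L242F, so I should measure my own gain. Tomorrow I will try 0.5 and 5 mM biotin-aniline on unsorted cells and run RT-qPCR for a secretory mRNA and XIST.

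My percent recovery will be 100 × k × 2^(Ct_input − Ct_enriched), assaying equal cDNA fractions. To get k, I divide the input mass reverse transcribed by the pulldown mass, then by the eluate fraction reverse transcribed. Using 0.1 µg, 2 µg and half the eluate makes k = 0.1. I will keep 5 mM if target recovery climbs and its ratio to XIST recovery holds.

Because the ER surface faces cytosol, I will sequence the identically treated cytosolic line as my reference. Known positives and negatives will set an ROC cutoff, and new hits will go to single-molecule FISH. I should not promise that more RNA means a longer list.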